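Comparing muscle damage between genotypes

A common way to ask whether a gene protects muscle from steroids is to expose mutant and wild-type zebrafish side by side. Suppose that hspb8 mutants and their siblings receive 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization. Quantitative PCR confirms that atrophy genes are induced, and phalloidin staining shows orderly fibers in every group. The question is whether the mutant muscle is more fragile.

Concluding that the genotypes are equally robust would be premature. Larvae mostly sit still, so weakened fibers probably receive too little strain to tear. Repeat the treatment, finishing with 1 hour at 39 °C while the larvae are awake and swimming. Only then anesthetize, fix promptly, stain, and count detached fibers blind. Include vehicle and unheated groups for both genotypes, and check that they swim comparably. These conditions have limited support, so pilot them until treated wild types show mild damage and vehicle controls almost none. The comparison measures susceptibility to detachment under heat challenge.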